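It is tempting to declare an evolutionary puzzle solved when one substitution gives a reconstructed ancestral protein its descendant's function. With few sequences sampled, however, later independent changes can be mistaken for one early event. Alternative reconstructions from the same data repeat that bias. Conclusions resting on one assumption cannot vouch for it by agreeing.

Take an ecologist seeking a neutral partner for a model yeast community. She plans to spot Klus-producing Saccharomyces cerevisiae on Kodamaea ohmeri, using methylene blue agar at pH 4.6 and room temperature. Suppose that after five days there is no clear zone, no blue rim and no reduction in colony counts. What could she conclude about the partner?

Her three observations are related much as the reconstructions are. Their common assumption is that an interaction must reduce growth or survival. She could thus enter a real interaction in her model as zero. Denser sampling helps the evolutionist, but additional plates scored this way would leave her assumption untouched.

She could conclude only "no killing detected; morphology not assessed". In this pairing, the lawn can later produce a raised white halo, enriched in elongated cells and easily mistaken for heavy growth, while remaining viable, unstained and uncleared.

To judge neutrality, she should include a verified toxin-cured derivative and prolong incubation. Inspection every two days for two weeks is sensible, though untested. Using a counting chamber, she should compare elongated-to-normal ratios beside each spot and in distant lawn, over about ten replicates. A halo confined to the producer would show a response dependent on the toxin-encoding satellite, and would disqualify the partner as neutral.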